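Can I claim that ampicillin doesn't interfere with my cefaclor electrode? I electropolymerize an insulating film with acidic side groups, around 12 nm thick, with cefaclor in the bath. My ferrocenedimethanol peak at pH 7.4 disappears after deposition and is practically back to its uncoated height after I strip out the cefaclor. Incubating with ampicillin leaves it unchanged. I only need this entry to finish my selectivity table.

Unchanged peaks like yours arise when extraction leaves a film too thin and porous to impede ferrocenedimethanol. Binding then goes unseen, so you cannot claim selectivity yet. Try ferricyanide, precisely because your anionic film should still restrict it. Its peak after stripping should reappear but remain clearly below the uncoated value. Measure the fractional drop, (before − after)/before, for each antibiotic on fresh imprinted and non-imprinted films. This preference is not established for every polymer, so confirm that cefaclor gives a drop beyond the control before judging ampicillin.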